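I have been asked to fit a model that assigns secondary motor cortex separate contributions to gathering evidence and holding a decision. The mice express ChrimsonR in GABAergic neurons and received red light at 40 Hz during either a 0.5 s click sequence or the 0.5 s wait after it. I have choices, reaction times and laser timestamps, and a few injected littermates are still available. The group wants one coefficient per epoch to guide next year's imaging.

My coefficients will only mean what their labels say if cortex recovered when the laser stopped. Timestamps cannot tell me that. This circuit can stay suppressed far longer than opsin and GABA-A kinetics suggest, so at 40 Hz I could be crediting evidence gathering with a deficit that arose during the wait.

Before fitting, I need awake optrode recordings from littermates with matching expression time. I will request 5, 10, 20 and 40 Hz, about 20 repeats each, with 4 s of baseline, a 0.5 s train and several seconds afterward. For suppressed units, I will compute 1 − (train firing rate / baseline firing rate) and time the return to baseline. I want the lowest rate that silences almost completely and clears early in the wait. That may be 10 Hz with 2 ms, 2 mW pulses, though support for those values is thin.

If 40 Hz lingers, I will label the existing click trials as perturbing both epochs and request new sessions at the calibrated rate before estimating separate contributions.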